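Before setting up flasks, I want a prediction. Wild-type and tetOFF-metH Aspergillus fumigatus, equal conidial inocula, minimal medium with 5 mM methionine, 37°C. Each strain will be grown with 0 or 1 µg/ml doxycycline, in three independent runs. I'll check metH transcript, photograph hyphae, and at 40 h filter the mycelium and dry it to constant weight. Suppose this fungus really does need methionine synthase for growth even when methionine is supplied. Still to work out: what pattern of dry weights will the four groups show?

I picture a tetOFF-metH conidium landing in medium that already contains doxycycline. It swells over several hours, the drug enters, and new metH transcription falls. Stored enzyme and a little promoter leak might let it produce a germ tube, so could it grow enough to hide the requirement? A weighable mycelium needs many doublings, each diluting the inherited enzyme. With effective repression, which the transcript check will test, I expect it to stall as a germling with very little mass.

Next I wonder whether it stays repressed for 40 hours. Doxycycline decays gradually in warm medium, and a stalled cell could resume growth. To erase the difference, though, most of the drug would have to vanish early enough for germlings to catch up with established mycelium. Doxycycline is fairly stable in mildly acidic minimal medium away from strong light, so slight late growth is the most I would expect.

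A wild-type conidium meets the same drug, which can impair mitochondrial translation, but 1 µg/ml is well below the levels expected to slow this fungus appreciably. The treated wild-type flasks will reveal any small effect.

I therefore predict three high dry weights and one very low one. Wild type with and without doxycycline should be about equal, and untreated tetOFF-metH should be close to them, allowing for its replaced promoter. The tetOFF-metH strain with doxycycline should yield little or barely measurable biomass despite the 5 mM methionine, with swollen conidia or stunted hyphae and reduced metH transcript wherever enough RNA can be recovered.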